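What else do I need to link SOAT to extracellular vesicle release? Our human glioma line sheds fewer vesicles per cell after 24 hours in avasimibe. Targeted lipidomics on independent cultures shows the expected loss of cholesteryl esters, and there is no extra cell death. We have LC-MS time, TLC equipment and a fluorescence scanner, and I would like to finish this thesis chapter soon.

Measure hexosylceramide and ceramide, and repeat the vesicle counts with pactimibe and eliglustat, before naming SOAT. Avasimibe also suppresses glucosylceramide synthase (GCS) in activated human CD4+ T cells, where plasma membranes gain ceramide and lose hexosylceramide to about the extent caused by the GCS inhibitor D-PDMP. Ester loss and good survival cannot exclude that. The evidence is slim and does not show direct binding, so test your line as follows.

1. Treat parallel cultures with vehicle, avasimibe, pactimibe (a SOAT inhibitor that spares GCS) and eliglustat (a selective GCS inhibitor). Use non-toxic doses, matching the SOAT drugs for ester depletion. Include D-PDMP purely as a biochemical benchmark, since it can also slow growth and cause lysosomal cholesterol accumulation.

2. Quantify cholesteryl esters, free cholesterol, and plasma membrane hexosylceramide and ceramide. Sphingomyelin is no substitute. Remember that routine hexosylceramide values include galactosylceramide.

3. For each replicate, calculate (hexosylceramide/ceramide with drug) ÷ (hexosylceramide/ceramide with vehicle), which cancels membrane recovery. Values repeatedly below one suggest less GCS activity. Ceramide itself need not increase.

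4. Count vesicles, giving this comparison the most weight. If eliglustat reduces release and pactimibe fails to, GCS is the likelier cause. If pactimibe reduces it with sphingolipids intact and eliglustat fails to, SOAT is likelier. If each works, both may be involved.

5. Assay the enzyme. Incubate 40 µg of lysate protein for 30 minutes at 37 °C with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. Extract the lipids, run TLC in chloroform/methanol/water (65:25:4), and compare fluorescent glucosylceramide with the vehicle and D-PDMP controls.

6. Knock out the implicated enzyme if you can.

If avasimibe leaves both sphingolipids and GCS activity unchanged, this confound is unlikely. If you run out of time, describe an avasimibe effect and list reduced GCS activity as an alternative explanation.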